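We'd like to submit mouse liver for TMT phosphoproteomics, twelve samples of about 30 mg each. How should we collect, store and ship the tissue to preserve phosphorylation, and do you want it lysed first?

Please send the tissue frozen and unlysed, so that all twelve samples can be processed together, unless we've agreed on a lysis protocol beforehand. Thirty milligrams is ample.

Phosphorylation changes within seconds to minutes of losing blood supply, so take the liver first and freeze-clamp or snap-freeze it in liquid nitrogen immediately, ideally within 30 seconds. Skip perfusion and weighing before freezing. Keep the lobe, euthanasia method, feeding state and time of day consistent, and alternate between groups.

Store pieces at minus 80 °C in prelabeled, prechilled cryovials, without buffer or RNAlater, and keep a spare from each mouse. Ship overnight early in the week with about 5 kg of dry ice, after confirming the delivery date. Include a sheet listing sample IDs, groups and approximate weights.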